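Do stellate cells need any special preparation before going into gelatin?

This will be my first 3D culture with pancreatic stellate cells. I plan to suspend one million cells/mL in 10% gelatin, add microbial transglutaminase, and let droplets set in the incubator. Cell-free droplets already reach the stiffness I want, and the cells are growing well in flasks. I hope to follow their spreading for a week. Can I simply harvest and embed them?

**Best answer:** Yes, harvest them as usual and embed them directly.

Extra preparation matters when these cells are present during radical crosslinking, as in GelMA cured with LAP and 405 nm light. That combination can kill them at modest doses, leaving round cells that pass for quiescent. In that setting, two hours in 5 mM N-acetylcysteine, followed by washing, improves survival. Your gel is set by transglutaminase, which joins glutamine and lysine side chains without generating radicals, so the reason for that pretreatment is absent.

You can follow the ordinary procedure.

1. Dissolve sterile gelatin with gentle warming, then hold it at 37 °C. Make it concentrated enough to end up at 10% after you add the cells and enzyme.
2. Prepare and sterile-filter the transglutaminase. Keep the final activity and buffer the same as in your cell-free droplets.
3. Rinse a healthy, subconfluent flask with PBS, detach the cells, and neutralize the trypsin.
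4. Count the cells, check their viability, and pellet them. Remove the supernatant thoroughly so that it does not dilute the gel.
5. Resuspend them gently in the warm gelatin, aiming for a final density of one million cells/mL.
6. Add the enzyme last, mix without making bubbles, and dispense before the solution thickens.
7. Let the droplets set in a humidified incubator at 37 °C for the time you have already established.
8. Cover them with complete medium and replace it every two or three days.
9. Photograph them through the week, and use spare droplets for routine live/dead staining on days 1 and 7.

If the cells are alive but slow to spread, look at the matrix, since a dense, heavily crosslinked gel can restrict them. If many are dead, check the usual handling problems, including overheated gelatin, prolonged trypsin exposure and droplets drying out while they set.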